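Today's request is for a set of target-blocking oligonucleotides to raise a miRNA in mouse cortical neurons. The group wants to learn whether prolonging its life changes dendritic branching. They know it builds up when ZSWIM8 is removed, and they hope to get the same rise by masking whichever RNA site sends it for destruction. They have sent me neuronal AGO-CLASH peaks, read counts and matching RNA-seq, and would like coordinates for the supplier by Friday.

The coordinates are useless unless I find the real trigger. Masking an ordinary target would relieve its repression and leave the miRNA's decay running.

My first impulse is to pick the tallest peaks, but height mixes expression, binding and ligation efficiency. A trigger can sit far down that list, and sorting by RNA-seq will not rescue it. What usually sets it apart is extensive pairing to the miRNA's 3′ end, which alters AGO's conformation. I will therefore keep the count threshold low and work in this order.

1. I will add about 10 nucleotides upstream of every peak and predict the duplex.
2. I will require a perfect 6mer, 7mer-A1, 7mer-m8 or 8mer seed match.
3. I will retain sites in either UTR or in noncoding RNAs, even largely nuclear ones.
4. I will reject duplexes with over seven consecutive mismatches following the seed.
5. I will demand six or more consecutive pairs within the miRNA's final 13 nucleotides.
6. I will require positive vertebrate phyloP separately for the seed match and the 3′-pairing segment.
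7. I will sort by RNAhybrid minimum free energy against the miRNA's 3′ region alone, most negative first, so that a strong seed cannot disguise weak 3′ pairing.

This has not worked equally well in every lab. I will see whether established triggers land near the top in our data, remembering that the rules were modeled on them.

About three candidates expressed in these neurons will go into CRISPR interference. Two guides must each raise the miRNA while sparing its passenger strand. Knockdown hits can mislead, so endogenous site deletions follow, with and without ZSWIM8. Any remaining response to ZSWIM8 loss would prompt combined deletions, since we may need to mask two sites.

If nothing holds up, I will consider redundancy, weak knockdown and tissue differences before loosening the filters, which miss unconserved or weakly paired triggers. On Friday I can promise only provisional coordinates.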